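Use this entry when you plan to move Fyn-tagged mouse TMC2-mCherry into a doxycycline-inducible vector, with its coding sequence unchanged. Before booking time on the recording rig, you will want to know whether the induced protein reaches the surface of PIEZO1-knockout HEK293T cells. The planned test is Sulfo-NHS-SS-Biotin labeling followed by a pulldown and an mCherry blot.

Standard biotinylation suits this job. The construct that needs extra care in these cells is Fyn-tagged mouse TMC1, which labels weakly despite reaching the surface and so calls for quantified imaging and membrane isolation. Yours is mouse TMC2, which labels well, and changing the vector leaves the protein the same.

1. Induce the construct beside TMC2-mCherry without Fyn, and include uninduced cells. The first control shows what retained protein contributes, and the second reveals leaky expression.
2. Wash the cells gently with ice-cold PBS containing calcium and magnesium. Washing removes competing amines from the medium, and the cold slows endocytosis.
3. Add freshly dissolved Sulfo-NHS-SS-Biotin at 0.5 mg/mL in the same buffer for 30 minutes on ice. The reagent hydrolyzes in water, so old solutions label poorly.
4. Quench with cold 100 mM glycine in PBS and wash again. This keeps leftover reagent from labeling internal proteins during lysis.
5. Lyse in detergent buffer with protease inhibitors and no reducing agent, since reduction cleaves the linker. Clear the lysate and save some as the input, which will show whether the protein was made.
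6. Incubate equal amounts of total protein with streptavidin beads at 4 °C, then wash thoroughly. Equal loading makes the lanes comparable.
7. Elute in sample buffer containing 50 mM DTT, which releases the captured protein.
8. Blot inputs and eluates for mCherry, a cytosolic protein, and an endogenous surface protein. The last two reveal leaky cells and failed labeling, respectively.

If expression and the controls are sound but the tagged protein labels no better than the retained version, suspect poor delivery and revisit the induction conditions. If it labels clearly better, accept that it reaches the surface and book the rig.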